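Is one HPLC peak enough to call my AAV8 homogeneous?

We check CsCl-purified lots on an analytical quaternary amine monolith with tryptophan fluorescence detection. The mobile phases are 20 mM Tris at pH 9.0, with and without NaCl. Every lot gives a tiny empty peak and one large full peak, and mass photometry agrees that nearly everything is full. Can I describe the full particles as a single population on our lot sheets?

Not yet. Add 10 mM MgCl₂ to both mobile phases, reinject, and integrate any later peak separately. Magnesium lets the monolith resolve capsids whose VP1 N-terminus has moved outside, whereas your present eluents leave them mostly buried in the full peak. Their mass and density are normal, so your other checks would pass them. Don't settle for 2 mM, which is untested for this serotype. Confirm their identity with a VP1u antibody on undenatured particles, since extra deamidation is minor. They may be less active, but that evidence is slim, so compare transduction per genome before reporting it.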